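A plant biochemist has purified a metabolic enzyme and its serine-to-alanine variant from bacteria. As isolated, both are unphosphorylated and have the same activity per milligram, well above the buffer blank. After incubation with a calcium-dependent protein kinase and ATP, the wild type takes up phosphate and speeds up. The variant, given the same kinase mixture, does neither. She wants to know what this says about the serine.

Write each measured rate as R = B + E × a × f. Here B is background, E is the amount of enzyme, a is its resting specific activity, and f is the factor by which kinase treatment activates it. Before treatment f equals one, so the observed increase is E × a × (f − 1).

With enzyme present, that increase can vanish in two ways. Either f stays at one, meaning regulation is lost, or a is zero, meaning the substitution broke the enzyme. The second reportedly happens with alanine at Ser-505 of phospholipase D1, where glutamine preserves resting activity and is therefore the informative replacement. This possibility is the reason to build both at an untested site.

Here a has been measured. For equal amounts of untreated protein, (variant − blank)/(wild type − blank) is one, which leaves only the first explanation. No glutamine variant is needed. She should keep the alanine variant, report absolute rates with fold changes, and conclude that the data support activation through phosphorylation of this serine.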